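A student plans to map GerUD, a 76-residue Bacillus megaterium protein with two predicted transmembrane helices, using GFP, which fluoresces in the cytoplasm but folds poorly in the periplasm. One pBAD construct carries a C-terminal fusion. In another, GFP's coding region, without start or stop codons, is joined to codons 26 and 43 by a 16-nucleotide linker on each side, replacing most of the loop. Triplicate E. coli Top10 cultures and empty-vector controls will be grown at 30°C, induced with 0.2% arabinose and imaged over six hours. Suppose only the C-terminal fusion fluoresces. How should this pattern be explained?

My first thought is that a bright C-terminal fusion and a dark loop fusion fit a hairpin with both ends in the cytoplasm and its loop in the periplasm. But darkness only reports location if GFP is actually made, so I need to go through the construct.

The linkers are meant to be inert spacers, yet they also set the reading frame. Sixteen nucleotides make five codons with one base left over. After codon 26 and the first linker, the ribosome therefore enters GFP out of frame and will probably meet a stop codon soon afterwards. The second linker cannot rescue this, because it comes after GFP, and the combined 32 nucleotides would leave the rest of GerUD out of frame anyway. I would expect a short peptide containing the first 26 residues and no GFP at all.

I also wonder whether putting a roughly 27 kDa domain into such a small protein would disrupt membrane insertion or cause degradation. That could plausibly darken a corrected construct, but here translation goes wrong first. The growth and induction conditions are an unlikely explanation, since they work for the C-terminal fusion.

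So I would explain the dark loop construct as a frameshift, which would give the same result whichever side the loop faces. The bright fusion supports a cytoplasmic C-terminus, provided its signal lies at the membrane and does not come from cleaved GFP. A periplasmic loop remains plausible but untested. I would sequence both junctions, rebuild with 15- or 18-nucleotide linkers, and confirm full-length protein in the membrane fraction by anti-GFP immunoblot. An in-frame PhoA fusion at the loop, active in the periplasm, would then provide positive evidence for its location.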